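This method extracts electron hopping rates from solution cw-EPR spectra of mixed-valence dimers with unresolved proton couplings. In weakly coupled, biphenyl-linked zinc porphyrin dimer cations, exchange simulations using only ¹⁴N can fit poorly, even for the monomer. A simple averaged fit at room temperature gives no warning. Halved nitrogen couplings and unchanged monomer line widths reproduce that spectrum well, although aryl protons have isotropic couplings of about 1 MHz and hopping, at tens of megahertz, still affects the line shape.

Hopping between equivalent sites averages all hyperfine couplings, resolved or not, narrowing the envelope by up to √2, while a finite rate adds broadening. The dimer's nitrogen-only misfit may arise from omitting this modulation of the protons, or simply from missing their static Gaussian broadening, which would also explain the monomer's misfit.

For such dimers, include the protons explicitly. Record frozen-solution ¹H ENDOR of the dimer and a linker-bearing monomer, for example Q-band Mims at 80 K. The spectra do not separate into individual couplings, so simulate them, starting from DFT. For these cations, DFT puts too much spin on the linker. Keep its pattern within each fragment, calculate tensors with a distributed point-dipole model, and fit the fraction of spin on the porphyrin to the ENDOR spectra. Put the five largest isotropic proton couplings into the two-site exchange model alongside the four nitrogens per site. This improves spectral agreement, which alone does not establish more accurate rates.

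One way to set the residual line width is to fit the monomer at each temperature with the same model and an exchange rate of 10⁻¹⁰ MHz. Then fix that width and fit only the dimer's rate. The rates that raise the root-mean-square deviation by 5% give bounds that exclude errors in the couplings.

The model works for these dimers at X-band from about 225 to 298 K, but fits poorly near 200 K, where anisotropic broadening appears. Measure a similarly sized, delocalized dimer as a tumbling control, and exclude temperatures where it broadens. Compare monomer and dimer near-infrared bands to check that the charge is localized.

For other linkers, metals or radicals, check before investing in ENDOR. Fit existing spectra once with the resolved couplings plus a fixed Gaussian width that reproduces the monomer, and again with realistic trial proton couplings exchanged and the residual width refitted. Keep the simpler model if both fit well and the rates agree within uncertainty. Otherwise, and by default for weakly coupled zinc porphyrin dimer cations, exchange ENDOR-constrained proton couplings explicitly.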